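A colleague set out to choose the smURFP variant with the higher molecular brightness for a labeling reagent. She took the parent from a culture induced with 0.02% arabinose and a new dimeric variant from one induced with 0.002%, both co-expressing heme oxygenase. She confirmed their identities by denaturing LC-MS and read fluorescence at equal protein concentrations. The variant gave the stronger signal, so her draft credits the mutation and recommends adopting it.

The recommendation is premature, because induction alone could produce a severalfold difference. As a rough guide from limited evidence, the higher dose fills about a fifth of smURFP chains, while the lower fills most, exceeding one biliverdin per dimer.

She should deconvolute her existing runs across both the apo and holo (+583 Da) forms and estimate f = holo/(apo + holo), assuming similar ionization. Dividing fluorescence by f times the chain concentration gives brightness per chromophore. She should then regrow both at 0.002% arabinose and repeat the measurements before crediting the mutation.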